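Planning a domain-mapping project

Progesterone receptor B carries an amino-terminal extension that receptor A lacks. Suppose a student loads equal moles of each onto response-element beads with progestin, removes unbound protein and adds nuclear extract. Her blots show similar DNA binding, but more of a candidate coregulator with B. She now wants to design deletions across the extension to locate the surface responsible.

Coactivator recovery can pass through a maximum as transcription factor input rises, and that maximum can lie several-fold apart for isoforms that bind DNA alike. Receptor A might therefore be a good recruiter used in excess, in which case the deletions would pursue a surface that does not exist. Overloading is possible even with spare DNA sites and unbound protein removed. Its generality is uncertain, so the student should test for it before cloning.

She should carry a doubling series of each receptor, roughly 0.06 to 4 µg, through the finished protocol, changing nothing else and including a zero. The readout is a known partner of both, such as SRC-1. Each working input is the least receptor that brings this signal near its maximum above background. A maximum at either edge calls for a wider series, and a second coactivator should support the choice.

She then measures her candidate in three independent pulldowns at those inputs, recording both total recovery and background-subtracted recovery per retained receptor. Mapping is justified if B's advantage survives at neighboring inputs and in cells. Every deletion protein will need its own titration.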